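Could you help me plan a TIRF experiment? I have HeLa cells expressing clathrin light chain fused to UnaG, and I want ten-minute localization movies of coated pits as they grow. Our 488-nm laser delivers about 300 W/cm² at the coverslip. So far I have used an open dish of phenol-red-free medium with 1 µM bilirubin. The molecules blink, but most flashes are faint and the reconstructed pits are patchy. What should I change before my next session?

Change the medium first: add glucose oxidase and catalase alongside the bilirubin, even though the cells are alive.

An open dish seems sensible because cells use oxygen and UnaG goes dark through photo-oxidation of its bilirubin. In air, however, that reaction ends each flash about five times sooner, leaving many too faint to fit. With oxygen scavenged, molecules still switch off and reload with fresh bilirubin, and each flash yields more photons. The mixture also protects against intense blue light, which can halt movement inside cells, probably by limiting reactive oxygen species.

1. Make phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% w/v glucose. The HEPES absorbs the acid that the oxidase generates.
2. Immediately before recording, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin. Fill the dish generously. You need no thiol, ascorbate or ultraviolet activation.
3. Stay near 300 W/cm², remembering that the evanescent intensity depends on angle and depth. Exposures above 150 ms should collect roughly 1,200 photons per event. Shorter frames sacrifice precision.
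4. Estimate the fluorescent fraction as k_on/(k_on + k_off), where k_on ≈ 0.12 × bilirubin in µM and k_off ≈ 0.02 × intensity in W/cm², both per second. At 1 µM this is about 2%, so reduce bilirubin if spots within a pit overlap.
5. Let the movie run when localization counts decline. They should level off at around half.
6. Return the cells to growth medium afterwards.

Confirm the gain by comparing photons per event with and without the enzymes. Hours of survival are a reasonable expectation after your light dose, but the evidence covers only Cos7 cells under epi-illumination. Watch lit and unlit HeLa cells for several hours, scoring intracellular movement, shape and viability staining. Check pit turnover too, since survival does not guarantee normal endocytosis.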